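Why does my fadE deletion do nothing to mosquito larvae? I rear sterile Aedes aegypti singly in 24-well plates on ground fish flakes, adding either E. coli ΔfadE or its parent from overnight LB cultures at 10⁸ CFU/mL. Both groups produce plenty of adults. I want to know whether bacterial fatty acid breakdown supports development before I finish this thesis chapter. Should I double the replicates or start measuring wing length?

Lower the inoculum first. So many broth-grown cells probably deliver ready-made nutrients that cover for the deletion, and extra replicates or wing measurements leave that supply intact. A small inoculum must build its biomass from the flakes.

Run both strains at about 10³ and 10⁸ CFU/mL together, using washed cells, plate-verified doses, equal food and uninoculated controls. If the parent is unreliable at 10³, titrate up to the lowest dose that works. Start with five independent replicates, scoring adults, stalled larvae and deaths daily for 14 days. Count viable bacteria in the water over time and in fourth instars.

Fit the binomial model `adult ~ strain * dose + (1 | replicate)` and compare strains within each dose, correcting for multiple comparisons.

Fewer adults only at the low dose, with normal bacterial counts, indicate a masked metabolic contribution. Confirm it by complementation. Reduced counts could simply mean poor growth or colonisation. Write "dispensable" only if the low-dose confidence interval excludes a meaningful loss, and specify the dose and diet.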